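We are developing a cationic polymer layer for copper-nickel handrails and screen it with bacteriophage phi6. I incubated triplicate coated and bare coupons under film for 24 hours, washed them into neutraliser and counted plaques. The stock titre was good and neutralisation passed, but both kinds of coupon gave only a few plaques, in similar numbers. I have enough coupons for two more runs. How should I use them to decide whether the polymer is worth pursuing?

Most people would increase the polymer loading and repeat the comparison. That would probably waste a run. Copper alloys can inactivate virus themselves, and when the reference leaves almost nothing, even an excellent coating scores near zero.

Use the first run to find out where the phage is being lost. Alongside your coupons, inoculate at least three empty sterile plastic dishes, keeping the inoculum, film, incubation and wash the same. These are the essential addition, since they show what survives the same period on an inert surface. Wash another set of bare coupons straight after inoculation for a baseline.

Express everything as mean log₁₀ titre per cm², calling the baseline U₀, the plastic P, the incubated bare alloy U and the coated alloy C. Report U₀ − P for natural decay, P − U for the alloy's activity, P − C for the coated article's activity and U − C for the conventional reduction.

Check the raw titres against your detection limit and your protocol's minimum control recovery. If U is near P and comfortably measurable, the conventional figure is enough. If both are very low, shorten the contact time. If U is far below P, suspect the alloy.

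In that last case, spend the second run on drying. Pipette 75 µL of phage onto plastic and onto bare and coated 2.5 cm squares. Leave them open in a safety cabinet until dry, around three hours, then recover and count. Attribute U − C to the polymer only after confirming that U stays near P with plenty of plaques. Copper alloys can act quickly even while drying, so this is not guaranteed.

When writing up, mark P − C as nonstandard and explain that exposed alloy and retained phage may contribute. Your coated rail could prove active and still perform worse than bare metal.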